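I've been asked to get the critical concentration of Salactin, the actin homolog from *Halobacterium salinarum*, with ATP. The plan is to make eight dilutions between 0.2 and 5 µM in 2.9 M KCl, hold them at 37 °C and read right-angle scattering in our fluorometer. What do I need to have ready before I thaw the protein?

Above all, I need PEG 8000. Salactin pellets with ATP at this salt concentration, yet without PEG it can give no scattering signal even after three hours. I could spend the whole aliquot on a flat line and wrongly put the critical concentration (Cc) above 5 µM. In about 17% PEG, it forms long bundles with ATP, and scattering gives a Cc near the one from PEG-free pelleting. Crowding probably explains what PEG does, though that hasn't been proved.

My order of work will be as follows.

1. I'll exchange the protein into ATP-free buffer with 2.9 M KCl and measure it by BCA assay, because Salactin has no tryptophan.
2. I'll make one set of dilutions without PEG as a reference. These get 2.5 mM MgATP, three hours at 37 °C and a 30-minute spin at 436,000 × g, also at 37 °C. My range suits this, since it brackets 1 µM.
3. I'll make a matching set for scattering with 17.6% PEG 8000 and 3 mM MgATP.
4. Alongside it, I'll prepare ADP and protein-free controls with the same PEG and final KCl. A rise in those would point to aggregates or salt crystals.
5. After three hours at 37 °C, I'll read at 90° and 315 nm, subtract the blanks and plot signal against protein concentration. The Cc is where the signal begins to climb.
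6. I'll report both numbers as apparent Cc values, expecting scattering to come out about a tenth of a micromolar lower.

The write-up should give the salt, temperature and PEG dose, since I can't assume the two methods agree under other conditions. Today I'll prepare the PEG stock, so that every scattering sample contains 17.6% from the first run.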